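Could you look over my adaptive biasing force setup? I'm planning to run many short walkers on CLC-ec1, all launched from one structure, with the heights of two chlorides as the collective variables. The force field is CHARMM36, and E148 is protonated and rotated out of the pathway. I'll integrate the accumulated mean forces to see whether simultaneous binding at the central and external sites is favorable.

Your walkers all inherit one F357 rotamer, and neither variable drives it to change. That residue contacts chloride through its backbone, but umbrella maps show a two-ion basin with χ1 pinned near −160°, and none near −70° or in brief unpinned runs. Your mean forces likewise reflect only the rotamers visited.

Accumulate a separate surface with χ1 restrained at each angle. Obtain torsional profiles for every occupancy, starting from both sides, to establish the rotamers' relative free energies. Sum the surfaces' probabilities with those weights, then assess binding.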